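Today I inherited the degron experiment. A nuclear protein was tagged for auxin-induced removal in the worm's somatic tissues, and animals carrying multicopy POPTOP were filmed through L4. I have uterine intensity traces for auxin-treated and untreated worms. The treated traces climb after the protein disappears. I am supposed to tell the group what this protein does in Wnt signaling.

Rapid depletion doesn't make the climb easier to interpret. Uterine POPTOP can follow nuclear POP-1 upward, and losing the activator LIT-1 roughly doubles or triples it. Since labs disagree, I'll check that response with a late-shifted temperature-sensitive lit-1 mutant.

Above all, I need uterine GFP::POP-1 images and seam counts after earlier depletion. More nuclear POP-1 with fewer than 16 seam cells per side would suggest that our protein restrains POP-1 and may support signaling. Until localization and fate agree, I'll report only that depletion raises the reporter.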